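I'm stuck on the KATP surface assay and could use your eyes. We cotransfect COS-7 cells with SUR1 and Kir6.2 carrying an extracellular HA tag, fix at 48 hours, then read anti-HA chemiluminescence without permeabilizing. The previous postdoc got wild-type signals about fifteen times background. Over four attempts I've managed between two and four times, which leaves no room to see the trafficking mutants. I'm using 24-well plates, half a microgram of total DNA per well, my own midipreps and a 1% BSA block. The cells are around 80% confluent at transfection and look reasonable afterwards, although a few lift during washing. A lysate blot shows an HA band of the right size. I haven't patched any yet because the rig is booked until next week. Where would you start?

I'd start by comparing your raw counts with the previous postdoc's, if the reader and substrate are the same, to see whether your background is high or your signal is low. My first bet is background from antibody sticking, followed by weak transfection or too little SUR1. Your blot only shows that Kir6.2 is made, and without SUR1 it stays in the ER.

One plate should separate these. Run triplicates of wild type, HA-Kir6.2 alone, untransfected cells, wild type without primary, and cell-free wells given both antibodies. Add a GFP well and, if available, the postdoc's old DNA and a known HA-tagged surface protein.

If the negatives are bright, titrate down the secondary, or the primary if omitting it removes the background. Try rat 3F10 anti-HA at 0.2 to 0.5 µg/ml and a cross-adsorbed HRP secondary at 1:2,000 to 1:5,000. Block for an hour with 5% serum added, and wash at least four times for 15 minutes after the secondary. If only the Kir6.2-alone control rivals wild type, your fixative may be exposing the ER pool. Use fresh, methanol-free 2% paraformaldehyde for 20 minutes in the cold, and keep detergent out of every buffer.

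If the negatives are quiet and fewer than about a third of cells are green, optimize the reagent-to-DNA ratio and try endotoxin-free preps. If transfection is good, try 2:1 and 4:1 SUR1 to Kir6.2 by mass, and blot for SUR1 without boiling the samples. An upper, complex-glycosylated band shows that channels are leaving the ER. Sequence your SUR1 plasmid if the protein is missing or only the old DNA works. If even the surface control is dim, replace the antibodies and substrate, and check for azide, which inhibits HRP.

Coat with polylysine to limit cell loss, and read at a fixed time after adding substrate. Should the window stay narrow, move to 35 mm dishes or use flow cytometry on live cells, gating on cotransfected GFP.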